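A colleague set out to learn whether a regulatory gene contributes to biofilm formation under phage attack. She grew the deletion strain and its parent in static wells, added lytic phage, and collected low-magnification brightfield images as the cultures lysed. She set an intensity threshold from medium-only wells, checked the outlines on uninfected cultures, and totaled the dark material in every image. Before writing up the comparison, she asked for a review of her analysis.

Dark objects in such images arise whenever cells pack together, whether or not matrix holds them. Following lysis, matrix-deficient strains can form large clumps absent from the parent. Her threshold would count these, making a defective mutant look competent, and neither of her controls would reveal it.

She should repeat the run with a strain deleted for essential matrix synthesis genes, both infected and uninfected. After segmenting all wells identically, she should compare the infected null's objects with parental colonies over time. If the clumps are larger, she should set a maximum area between the two groups, apply it everywhere, and sum inverted intensity in what remains. The clumps deserve their own reported measurement.

In wells not used for tuning, the infected null should read near zero without loss of merged or small true colonies. Her conclusion should also survive nearby cutoffs and agree with a matrix stain.

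Support for this filter is limited to one phage and host, so her control must establish the need. Overlapping sizes or confluent growth would call for matrix labeling instead.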